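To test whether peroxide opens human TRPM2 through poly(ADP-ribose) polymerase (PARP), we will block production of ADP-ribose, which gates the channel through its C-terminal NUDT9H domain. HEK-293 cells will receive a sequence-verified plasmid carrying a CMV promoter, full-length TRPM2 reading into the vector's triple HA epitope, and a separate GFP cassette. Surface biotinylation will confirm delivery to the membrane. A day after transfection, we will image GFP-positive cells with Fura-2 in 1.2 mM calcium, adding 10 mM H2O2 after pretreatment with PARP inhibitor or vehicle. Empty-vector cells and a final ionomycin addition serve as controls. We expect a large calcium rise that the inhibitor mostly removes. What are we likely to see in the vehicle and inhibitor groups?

If your model is right and the channel works, peroxide damages DNA, PARP and PARG generate ADP-ribose, and TRPM2 opens. Vehicle cells should then show a large, sustained calcium rise within minutes, while inhibitor cells stay nearer the empty-vector level. There's ample calcium outside at 1.2 mM, a day is enough for CMV-driven expression, and 10 mM peroxide is plenty to activate PARP.

That dose is harsh enough to release stored calcium and impair pumps, so some rise could appear without TRPM2. Your empty-vector cells will measure that, and ionomycin will show that the dye still responds.

What about the protein itself? GFP is separate, so it won't interfere. But TRPM2 reads into the triple HA epitope, which puts roughly thirty or more extra residues directly on the end of NUDT9H. That's the domain you need for gating. In the human channel, it has to bind ADP-ribose, close around it and pass that movement on through contacts with neighboring domains. An extension there could disturb its folding or those contacts while leaving assembly and trafficking intact.

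Would any of your checks catch that? Sequencing confirms the intended fusion, biotinylation confirms that it reaches the surface, and ionomycin bypasses it entirely. A channel that cannot open would pass all three. The inhibitor would then have no TRPM2 signal to remove, and the remaining peroxide response could look like PARP-independent activation, or like no activation at all, even though your hypothesis was correct.

I can't be certain from its position that the tag disables the channel, but gating depends so closely on this domain that I wouldn't count on the large response. My expectation for this construct is a small, slow rise in both vehicle and inhibitor groups, much like empty vector, followed by a normal ionomycin response. That result would say nothing about whether PARP is required.

I'd restore the native stop codon before the HA sequence and run the inhibitor comparison with untagged TRPM2, still selecting cells by GFP and using a TRPM2 antibody for the surface blot. That is the construct in which I'd expect a large rise with vehicle that the inhibitor mostly removes.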